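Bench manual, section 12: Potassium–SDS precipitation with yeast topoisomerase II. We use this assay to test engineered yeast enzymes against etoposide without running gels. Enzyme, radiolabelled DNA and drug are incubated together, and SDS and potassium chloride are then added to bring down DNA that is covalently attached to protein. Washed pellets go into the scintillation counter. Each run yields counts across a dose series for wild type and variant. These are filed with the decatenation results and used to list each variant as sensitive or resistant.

Base the listing on the fraction of DNA that the drug brings down at saturation, together with the dose needed.

1. Check each preparation's activity without drug, and use the same enzyme and DNA concentrations throughout. Otherwise, poor protein could pass for resistant protein.

2. Count an unprecipitated aliquot of the input DNA, and include drug-free tubes for every enzyme. The first sets a common scale. The second measures background precipitation and the complexes that enzyme forms unaided.

3. Increase etoposide until the counts level off, keeping solvent constant. A curve that is still climbing cannot give a trustworthy maximum.

4. Convert pellet counts to a percentage of input counts. Never divide by the highest count in the series, because a feeble response and a strong one would then both end at 100%.

5. Fit percent precipitated = baseline + A × c^h / (CC50^h + c^h), where c is dose, h is the Hill slope and CC50 is the half-maximal dose. Use that enzyme's own baseline, so that A measures only the trapping added by drug.

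6. Calculate A(variant)/A(wild type), with uncertainty from independent runs. This is the essential comparison. A variant can trap very little DNA yet reach half of that small amount at a lower dose than wild type, while the drug still inhibits decatenation with a normal IC50. Near-flat curves also make CC50 very imprecise.

7. List a variant as sensitive when A and potency are both retained. A much smaller A, on the order of a fifth of wild type or less, or a clearly higher CC50 supports resistance. That fraction is only a guide, so record milder losses as partial. Mark old entries that have only normal midpoints as undetermined until their counts are retrieved.

8. Test the call in otherwise identical yeast strains, because experience with this pattern is limited to a few bacterial enzymes. A remaining sensitive copy of the enzyme can mask resistance.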